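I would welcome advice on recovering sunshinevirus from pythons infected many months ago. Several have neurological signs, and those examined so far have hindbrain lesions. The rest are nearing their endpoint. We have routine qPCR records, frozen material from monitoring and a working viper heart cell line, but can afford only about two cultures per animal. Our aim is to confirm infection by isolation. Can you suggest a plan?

Build the plan around shedding, which lasts for months and lets you pick your best date. Those hindbrain lesions do not predict recovery, and at this stage both brain and lung are better spent on histology.

1. Take weekly oral-cloacal swabs into buffered saline, freezing part of each. If time is short, swab several times and retrieve your archive.
2. Choose each animal's highest-load swab by qPCR, searching the whole series. This choice matters because loads fluctuate and generally decline late, so a terminal swab may be weak.
3. Vortex, clarify and filter it at 0.45 µm. Culture it with antibacterial and antifungal agents.
4. Use the other culture for liver and kidney taken at necropsy, homogenised together and clarified.
5. Passage roughly weekly beside control cultures given samples from uninfected animals. Look for syncytia and verify by supernatant qPCR.

Freeze the surplus, since this ranking is only lightly tested and you may need to check failures with a second high-load swab. Negative tissues cannot rule out infection, while a positive swab culture establishes infectious shedding without locating virus in lesions.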